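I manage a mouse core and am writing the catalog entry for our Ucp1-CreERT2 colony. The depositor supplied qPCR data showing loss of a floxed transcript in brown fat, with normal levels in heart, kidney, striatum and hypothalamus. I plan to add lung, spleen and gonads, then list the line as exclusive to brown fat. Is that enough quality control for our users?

Your entry should read: "Highly selective for brown fat. Reporter recombination has been described in a small fraction of choroid plexus cells, although evidence is limited and target gene loss there is unestablished." Normal hypothalamic and striatal mRNA cannot exclude this, and neither can your extra organs, because PCR only tests what someone chose to collect. To check your colony, breed it to a tdTomato reporter, give tamoxifen and image organs widely, including brain sections that retain the plexus. Include uninduced and Cre-negative controls, and let the labeled sites determine your PCR panel.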